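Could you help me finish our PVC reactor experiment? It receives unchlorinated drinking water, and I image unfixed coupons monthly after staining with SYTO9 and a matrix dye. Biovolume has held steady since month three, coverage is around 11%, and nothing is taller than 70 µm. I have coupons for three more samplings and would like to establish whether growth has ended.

Even biofilm this sparse can hold clusters that stain only outside, leaving biovolume level while cells increase severalfold. Inspect XZ and YZ sections through each month's largest clusters for dark interiors.

Split all remaining coupons as you sample them. Image one piece, and recover cells from the other by sonicating, scraping and rinsing. Measure cell counts and intracellular ATP, each expressed as concentration × pooled volume ÷ sampled area. If these rise while clusters look hollow, conclude that accumulation continues, and keep the images for describing structure.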